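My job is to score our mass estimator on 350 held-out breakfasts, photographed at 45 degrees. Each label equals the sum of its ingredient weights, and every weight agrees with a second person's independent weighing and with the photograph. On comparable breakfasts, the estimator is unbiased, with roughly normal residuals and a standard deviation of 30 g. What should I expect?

References made by addition give me pause, because one badly recorded term spoils the total and the predictor takes the blame. Porridge entered kilograms too heavy would stretch my limits and make the estimator seem to read low. I'd then need to report original and corrected scores.

That requires a wrong weight to have survived into the labels, though. These weights are all independently confirmed, they fit the pictures, and the totals match. An audit would ask for nothing more, and a corrected version would be identical.

I expect mean absolute error near 24 g and Bland–Altman limits near ±60 g. I'll run one evaluation on the labels as supplied and report it.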